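When does a missing signal fail to mean a missing object?

Fungal spores that resist a wall dye are often assumed to be sheltered inside airway cells. Yet external spores can stain poorly too, probably because the cells halt their germination. Uptake is then overstated.

A fluorescent virus reveals infected cells in culture until it fuses and kills them. Their light then fails, although some remain attached as clumps of nuclei, so the most advanced infections are missed. Both assays lose sight of strongly affected objects.

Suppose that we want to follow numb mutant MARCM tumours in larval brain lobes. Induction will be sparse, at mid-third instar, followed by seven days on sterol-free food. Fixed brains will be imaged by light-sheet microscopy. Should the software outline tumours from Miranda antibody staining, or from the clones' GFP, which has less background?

This plan also relies on recognising cells whose state may change.

| Object | Change | Signal at risk | False reading |
|---|---|---|---|
| Spore | Arrest | Wall dye | Engulfed |
| Infected cell | Dying | Fluorescence | Uninfected |
| Tumour neuroblast | Possible quiescence | GFP | Tumour regressed |

For numb, the last row is a suspicion. It rests on prospero clones induced late in larvae barred from pupariating, where neuroblasts become quiescent-like in about a week and many lose GFP without losing Miranda.

Start from Miranda, and proceed as follows.

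- Outline contiguous clusters of excess neuroblasts, checking that uninduced brains of matching age and diet lack them.
- Confirm that Miranda and GFP give the same neuroblast counts in young clones.
- At day seven, count every cluster member before scoring GFP. A growing unlabelled share would indicate that numb clones fade too.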